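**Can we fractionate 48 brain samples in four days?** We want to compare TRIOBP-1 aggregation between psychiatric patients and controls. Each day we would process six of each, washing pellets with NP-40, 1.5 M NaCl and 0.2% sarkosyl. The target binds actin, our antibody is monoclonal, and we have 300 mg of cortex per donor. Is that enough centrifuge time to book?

**Best answer.** Most people would ask about batch effects, but your days are already balanced by diagnosis. The timetable depends more on treating all retained protein as one species. A bulk measure inflates any single process when others contribute. In sludge tests, vanished dissolved carbon is counted as biodegraded, although some has probably just stuck to solids or glass.

Your washes leave actin behind, probably carrying enough functional TRIOBP-1 to swamp the aggregates. On limited evidence, this signal can drop by half in a group with more frequent aggregation, so four days could buy you a backwards answer.

Book a pilot, then allow two to three days per batch for a stringent preparation. After Triton extraction and 1.6 M sucrose washes, it needs 16 hours with DNase I in 1 M NaCl, a salt rinse and two 0.5% sarkosyl washes. That makes six 45-minute spins at 130,000 × g. Start the cohort once the pilot pellet loses its actin and keeps a known aggregate.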